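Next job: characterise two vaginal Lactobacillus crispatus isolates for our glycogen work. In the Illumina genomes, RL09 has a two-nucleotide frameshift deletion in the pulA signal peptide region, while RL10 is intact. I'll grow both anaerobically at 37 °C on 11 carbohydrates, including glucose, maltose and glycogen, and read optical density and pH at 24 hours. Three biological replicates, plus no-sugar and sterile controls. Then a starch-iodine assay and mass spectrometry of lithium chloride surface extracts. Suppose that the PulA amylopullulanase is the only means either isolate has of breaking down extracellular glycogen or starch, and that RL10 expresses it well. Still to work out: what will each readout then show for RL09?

Losing two nucleotides in the signal peptide region shifts the frame before the catalytic domains, so I expect an early stop and no exported enzyme. Could the deletion be a sequencing error? Illumina rarely produces a consensus two-base deletion at reasonable coverage, and a look at the reads would settle it, so I consider that unlikely. Could translation restart downstream? Even then, the product would probably lack a working signal peptide and remain inside, away from the glycogen.

I also wonder about the culture conditions. Serum amylase, if present, or small sugars in the glycogen could support a little growth, though substantial growth would need substantial hydrolysis. Incubated sterile medium would reveal background starch digestion. Glucose can repress pulA, so I would make the enzyme comparisons on a sugar that supports both isolates and leaves RL10 expressing it, as supposed here.

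I therefore expect RL09 on glycogen to stay near its no-sugar control, with little rise in optical density or fall in pH at 24 hours, while RL10 grows and acidifies to roughly pH 4. The same goes for starch, if included. RL09 should grow and acidify normally on glucose and maltose, whose uptake does not need PulA, and other simple sugars should follow its own transporters and enzymes. In the iodine assay, RL09 should leave the starch blue-black like the blank, while RL10 clears it. Its lithium chloride extract should contain the usual surface-layer proteins but essentially no PulA peptides, which should be readily detected in RL10.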